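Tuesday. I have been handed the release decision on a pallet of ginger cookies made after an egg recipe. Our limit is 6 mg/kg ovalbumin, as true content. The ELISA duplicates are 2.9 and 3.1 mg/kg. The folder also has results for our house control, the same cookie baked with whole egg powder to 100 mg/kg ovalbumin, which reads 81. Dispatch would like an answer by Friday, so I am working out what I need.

Dividing 3.0 by 0.81 gives 3.7, which is tempting. But my control only tells me about recovery at 100 mg/kg. At a few mg/kg, baked egg can give nearer 40%, which would put this pallet at 7.5. The break-even recovery is 3.0/6, or 50%, so the pallet stays here. My close duplicates are no comfort, since both would share the bias.

I can't certify with 40% either. That rough figure has little evidence behind it and may not fit our kit or recipe. I need our own cookies with egg baked in around the limit.

Tomorrow I'll dilute egg powder in flour and make batches at 0, 3, 6, 12 and 30 mg/kg, calculating true levels as ovalbumin added over cooled cookie weight. On Thursday I'll extract each in triplicate with the pallet sample, then interpolate linearly between the two references whose readings enclose mine, without going below the lowest.

I also need an independent batch at 6 mg/kg as a check. I'll sign only if the pallet reads lower than that by more than our measurement uncertainty.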